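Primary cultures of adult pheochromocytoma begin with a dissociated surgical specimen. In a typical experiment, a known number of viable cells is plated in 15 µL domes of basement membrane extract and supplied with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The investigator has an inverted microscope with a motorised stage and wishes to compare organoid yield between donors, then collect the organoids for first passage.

Treat the whole well as the culture. Cells can leave the dome during the first week, and organoids can emerge outside it from about day 14. Inside, mesenchymal-looking cells form a web at around three weeks, which contracts into a dense cluster at around four. Imaging and harvesting only the dome can therefore miss the organoids and substitute this cluster for them.

1. At plating and every week, save a 4× tile scan from wall to wall, covering the floor and the dome's depth. Record the original dome outline, and add 10× or 20× views wherever structures appear.
2. Before each feed, check whether outside organoids are attached or loose. Withdraw medium gently by hand from a clear spot, and inspect it before disposal.
3. Count outside organoids, inside organoid-like structures and dense clusters separately. Apply one size threshold to all donors, and exclude aggregates present at baseline.
4. Calculate yield as organoids divided by viable cells plated, stating location and culture day. Leave dense clusters out.
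5. At harvest, retain the medium and rinse organoids from the surrounding floor before dissolving the dome. Collect and label dense clusters separately, since their role is unknown even though they express similar markers.
6. Rescan the emptied well, and compare recovery with the final count.
7. Compare an aliquot with the original tumour for synaptophysin, chromogranin A, SOX10 and nestin. Counts cannot establish identity, and cultures show weaker chromaffin markers and declining metanephrine secretion.

Some donors are slower, and first passage can take five to nine weeks, so six weeks is too early to declare failure.

The evidence for this pattern is narrow. The handling steps are inferred precautions, the loss from dome-only counting is unmeasured, and recovery after freezing is unproven. Other genotypes, media or formats may differ, so confirm where growth occurs in your own scans before reducing the imaged area.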